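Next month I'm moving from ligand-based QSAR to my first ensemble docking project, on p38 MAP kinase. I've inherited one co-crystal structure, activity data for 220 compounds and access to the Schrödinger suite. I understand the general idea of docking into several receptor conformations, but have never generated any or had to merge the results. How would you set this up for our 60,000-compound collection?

Build the ensemble from public crystal structures. There are hundreds for p38α, so you probably needn't generate any conformations.

1. Choose 10 to 15 with varied ligands, ideally better than 2.5 Å, covering DFG-in, DFG-out and the Gly110 hinge flip. Include yours.
2. Run the Protein Preparation Workflow, align them and build matching Glide grids. Check that native ligands redock within 2 Å.
3. Prepare all compounds identically with LigPrep and Epik at pH 7.4 ± 1.
4. Dock your 220 with Glide SP, adding about 50 matched decoys per active. Reserve a third of the actives by scaffold.
5. Pick three to five receptors that together give the best early enrichment. Compare merging by best docking score with best per-receptor rank, which removes score offsets. Avoid averaging, which penalizes compounds that fit only one state.
6. Confirm that the ensemble beats the best single structure on the reserved set, otherwise use that structure.
7. Dock all 60,000 with SP, merge by parent ID, then cluster and inspect the top 1,000, looking for Met109 hinge or Glu71/Asp168 contacts.

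Use Induced Fit Docking only if a potent series fits nowhere. Your QSAR experience will pay off too, since a model trained on the 220 gives a useful second ranking for related chemistry.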